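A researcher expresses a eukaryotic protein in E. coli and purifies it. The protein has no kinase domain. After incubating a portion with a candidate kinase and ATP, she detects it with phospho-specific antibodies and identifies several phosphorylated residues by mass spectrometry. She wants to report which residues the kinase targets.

Question 1. Can she report every detected residue?

No. Bacterial kinases may already have phosphorylated serines, threonines and tyrosines, and both methods detect old and new phosphate alike.

Question 2. Would phosphatase pretreatment guarantee a blank start?

No. Real phosphate can resist removal, so she must measure what remains.

Question 3. Which comparison does she need?

She should blot and map the same preparation with and without kinase. For blots, she divides unsaturated signal by substrate amount and subtracts the no-kinase value. Only sites that reproducibly appear or increase with ATP and active kinase count.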